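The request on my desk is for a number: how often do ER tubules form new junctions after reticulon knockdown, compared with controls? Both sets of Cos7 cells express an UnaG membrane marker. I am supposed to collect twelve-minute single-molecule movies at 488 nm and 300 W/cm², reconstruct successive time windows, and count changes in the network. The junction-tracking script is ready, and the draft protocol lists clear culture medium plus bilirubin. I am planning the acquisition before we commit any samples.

A junction count means little unless the tubules are well sampled and still moving. The draft medium threatens both conditions. In air-equilibrated medium, many UnaG events are too dim to detect, so gaps could masquerade as broken connections. Prolonged light at this intensity also freezes unprotected cells, which my script would report as slow remodeling.

I need an oxygen scavenger alongside the bilirubin. Although UnaG goes dark through photo-oxidation, it keeps blinking with scavenger, switching off about fivefold more slowly and giving more photons each time. The combination also protects against light damage. Cos7 cells can be expected to live more than three hours after as much as 15 minutes of this exposure.

First, I will prepare high-glucose DMEM without phenol red, with 2% w/v glucose and 75 mM HEPES at pH 8 to absorb enzymatic acid production. Second, each dish gets a generous volume, freshly supplemented with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. Third, I will record both groups identically and restore growth medium afterwards.

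For density, k_on ≈ 0.12 × bilirubin in µM and k_off ≈ 0.02 × intensity in W/cm², both per second. The fluorescent fraction, k_on/(k_on + k_off), is then 0.036/6.036, or about 0.6%. Crowding calls for less bilirubin. One-second reconstructions will need faster frames, at some cost in precision, and high-density analysis. Counts should settle near half their starting level, and I must not read that as tubule loss.

Before comparing junction rates, I will verify the photon gain against a dish lacking scavenger. I will also track movement, morphology and viability staining for several hours in exposed and unexposed cells from both groups. Survival is no guarantee of normal physiology, so my report will state that the rates were measured under oxygen depletion. If the remodeling depends on oxygen, this buffer may be unsuitable.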